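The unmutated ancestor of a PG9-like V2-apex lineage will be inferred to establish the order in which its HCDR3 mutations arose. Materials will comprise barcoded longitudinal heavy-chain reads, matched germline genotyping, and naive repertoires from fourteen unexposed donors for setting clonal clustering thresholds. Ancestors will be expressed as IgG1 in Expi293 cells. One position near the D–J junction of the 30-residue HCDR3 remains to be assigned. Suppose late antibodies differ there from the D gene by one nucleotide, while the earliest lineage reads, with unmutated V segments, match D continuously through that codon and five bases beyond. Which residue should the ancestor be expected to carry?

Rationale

The disputed nucleotide has two possible histories. It either entered as a nontemplated addition during recombination, making the late residue ancestral, or was copied from D and subsequently mutated. Late antibodies alone could not distinguish these, because a mismatch near a trimmed D end can be mistaken for the start of the N region. The earliest reads are more informative, since their match runs through the codon and five bases further, placing the position inside the apparent D segment.

A 30-residue HCDR3 may contain extensive N addition, so chance imitation of D deserves consideration. Matching the disputed base and at least five more would occur roughly once in several thousand attempts with equal base frequencies. The compositional bias of terminal transferase shifts that figure, but even a coincidental match would have been present in the founding cell and would leave the residue assignment unchanged. An unrecognised D allele carrying the late base is similarly unpersuasive, given matched genotyping and the early sequences themselves.

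The early reads could instead have mutated towards D. Unmutated V segments do not guarantee an untouched HCDR3, particularly under strong selection. However, this history requires a precise substitution that happens to extend the germline match before any V mutation appears, while the original form goes unsampled until later. One ordinary substitution during maturation explains the same observations far more economically.

Finally, the early reads might be erroneous or belong to another clone. Barcode consensus makes a recurrent error at one base unlikely. Unrelated long HCDR3s can share D and J segments, but they would rarely share the nontemplated junctions too, and thresholds calibrated on fourteen unexposed repertoires address that sort of accidental clustering.

The ancestor should therefore carry the D-encoded residue, an assignment that is very likely correct. That single version will be expressed as IgG1, and the late residue will be scored as a somatic substitution, ordered by its appearance in the longitudinal lineage.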